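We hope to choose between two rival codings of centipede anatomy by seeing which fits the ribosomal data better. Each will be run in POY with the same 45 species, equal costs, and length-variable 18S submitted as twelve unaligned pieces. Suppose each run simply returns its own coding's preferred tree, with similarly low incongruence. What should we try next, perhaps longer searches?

Your standard of comparison is being refitted to each candidate. A standard with that much freedom can accommodate incompatible hypotheses and make both look good.

Here the 18S can be realigned to suit either coding, so you might wrongly decide that it has no preference. Longer searches would leave that freedom intact. Compare the two implied alignments, since differences would be a warning.

Next, give both codings the same fixed core. Load positions whose homology is established by secondary structure as prealigned, with equal costs and gaps as a fifth state. Optimize only the ambiguous regions, individually, with non-homologous helices in different fragments. Rerun each coding at weight one, accepting somewhat longer trees, and compare both with the tree from the fixed sites alone.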